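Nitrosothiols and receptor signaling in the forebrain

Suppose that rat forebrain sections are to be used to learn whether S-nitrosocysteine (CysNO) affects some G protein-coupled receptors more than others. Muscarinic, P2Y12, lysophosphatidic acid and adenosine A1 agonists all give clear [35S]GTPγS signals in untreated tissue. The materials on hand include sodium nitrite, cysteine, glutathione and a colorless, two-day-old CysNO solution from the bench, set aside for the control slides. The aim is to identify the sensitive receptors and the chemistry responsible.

The old solution must be tested before it can be called a control. CysNO aged for about two days in light and air can nearly abolish receptor-stimulated binding. Fresh donor is selective, enhancing muscarinic responses while reducing P2Y12 and lysophosphatidic acid responses. Using the old solution as the reference could therefore make inhibition look like enhancement. Its lack of color shows only that the donor has decayed.

1. Immediately before use, combine one volume each of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. Leave for ten minutes in the dark, neutralize with 1.5 volumes of 100 mM NaOH, and check the concentration near 335 nm.
2. Assign sections to no treatment, pH-matched vehicle, fresh donor at 0.5–1 mM, or an equivalent dilution of aged stock. Treat for one hour during GDP loading, shielded from light, with 1 mM EDTA and no dithiothreitol.
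3. Label with and without agonist in every group, since fresh donor can raise basal binding. Percent of control is 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
4. Compare aged stock with untreated and vehicle sections at all four receptors. A1 is especially informative because fresh donor barely affects it. Loss of every response suggests nonspecific interference and disqualifies the stock. Accept it only if it proves inactive.
5. In parallel sections, include 1 mM dithiothreitol or reduced glutathione during labeling. Fresh-donor effects should disappear.
6. Repeat with fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. A reversible effect restricted to S-nitrosothiols supports S-nitrosylation but does not rule out S-thiolation.

Knowledge of the aging effect is qualitative and limited to one donor and one aging condition in brain sections. Decomposition products are the likely cause, but the active species, the speed of onset and reversibility by thiols are unknown. Step 4 shows how a particular stock behaves.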